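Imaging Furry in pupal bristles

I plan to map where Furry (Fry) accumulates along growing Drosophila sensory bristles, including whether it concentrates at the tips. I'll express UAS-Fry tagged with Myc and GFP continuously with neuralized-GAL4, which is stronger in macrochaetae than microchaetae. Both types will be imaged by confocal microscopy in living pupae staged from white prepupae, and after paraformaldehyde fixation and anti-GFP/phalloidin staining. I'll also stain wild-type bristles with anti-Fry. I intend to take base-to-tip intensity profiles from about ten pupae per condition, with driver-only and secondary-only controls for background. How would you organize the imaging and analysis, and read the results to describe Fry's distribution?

The obvious reading is that GFP intensity maps Fry, so a distal peak means tip enrichment and a flat profile means none. To measure this, group pupae by age and bristle type, collect unsaturated z-stacks, subtract control backgrounds and trace each shaft from base to tip. Plot mean intensity per shaft volume against fractional length, allowing for taper and depth. Calculate tip-to-shaft ratios, treating each pupa as one replicate.

Overexpression could undo that reading. If tip binding sites are limited, continuous GAL4 expression can fill them and leave the surplus throughout the shaft. As an illustration, a bound signal of 4 over a free pool of 1 gives fivefold enrichment, but over a pool of 20 it gives only 1.2-fold. Your driver is strongest in macrochaetae, so this could mimic a real difference between bristle types. Live and fixed GFP samples share the problem, and background controls cannot remove it.

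Analyse the two types separately, and plot enrichment against shaft brightness within each. Enrichment that fades as expression rises, while wild-type anti-Fry shows a tip peak, indicates masking. A short expression pulse using temperature-sensitive GAL80 would test this directly.

A flat GFP profile in macrochaetae therefore cannot establish that Fry is uniform. Base your description on endogenous staining, supported by the weakest-expressing live bristles, and report a difference between types only if anti-Fry shows it too.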